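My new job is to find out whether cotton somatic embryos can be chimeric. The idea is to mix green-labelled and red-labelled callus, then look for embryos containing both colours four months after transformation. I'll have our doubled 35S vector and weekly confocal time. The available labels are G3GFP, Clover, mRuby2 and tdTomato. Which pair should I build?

I'll be labelling cells in one state and identifying their descendants in another. A tag can grow faint as cells specialise, and then its bearers seem to be absent. If either colour did that here, a mixed embryo would look pure, and I'd underestimate chimerism. Matching the labels in callus wouldn't protect me.

I can't reason out which ones last, since the fading is unexplained, so I have to go by what's known in cotton. G3GFP and Clover are both strong in callus, but with identical vector and promoter G3GFP pales in embryos while Clover holds. Doubled 35S itself is therefore usable at four months. Among the reds, mRuby2 becomes barely detectable and tdTomato stays strongest.

I'll build Clover and tdTomato. Since those rankings rest on one cultivar, I'll also regenerate several unmixed lines of each, and confirm at fixed settings that their embryos stand clear of empty-vector background before scoring any mixtures.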